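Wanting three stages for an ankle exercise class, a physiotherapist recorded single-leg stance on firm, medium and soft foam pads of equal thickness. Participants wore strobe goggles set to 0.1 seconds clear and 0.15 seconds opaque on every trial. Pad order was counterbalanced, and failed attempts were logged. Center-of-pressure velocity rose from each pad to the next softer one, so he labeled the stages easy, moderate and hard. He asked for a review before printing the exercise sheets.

Ranking exercises done in strobe goggles goes wrong when the ranking rests on the goggle level. Lengthening the opaque interval while fixing the clear one blocks more vision but also slows the flicker, so a higher level may be no harder. Here, every trial used the same timing. Occlusion was always 0.15 / 0.25, or 60%, and frequency was always 1 / 0.25, or 4 Hz. Only the pad changed, and softer foam generally does make standing harder. His reading is right, and the ordinary analysis will do.

1. Average each participant's valid trials on each pad, using the same velocity measure throughout.
2. Plot the raw velocities from firm to soft, with one line per person, to see whether the rise is widely shared.
3. Take the firm pad as baseline and calculate 100 × (condition − baseline) / baseline for the other two. This expresses the added demand of softer foam while wearing the goggles.
4. Fit a repeated-measures model to the velocities, with pad as an ordered factor. Report both differences between neighboring pads with confidence intervals, since the steps need not be equal in size.
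5. Look over testing order and the failure log as usual. Counterbalancing spreads practice across the pads, though many repeated attempts on the softest could add fatigue.
6. Print the stages as easy, moderate and hard, and state the pad and the goggle timing on each sheet so that the class performs what was tested.

He does not need extra goggle settings or a separate test of flicker frequency to support this ranking, because something held constant cannot be confounded with the pads. His conclusion is that softer pads make the exercise harder at this goggle setting, and his design supports it. The sheets can go ahead with the labels he chose.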